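# Flux-sum objectives can make predictions depend on how reactions are written

When you predict knockout phenotypes or flux distributions with an objective that sums over fluxes, biochemically equivalent metabolic models can give different answers. In the yeast model iFF708, rescaling a few reactions can change which knockouts linear minimization of metabolic adjustment (MOMA) calls lethal. A single run can therefore mistake notation for biology.

This happens because multiplying a reaction's coefficients by θ preserves its chemistry but divides its flux by θ. That changes its weight in the objective and can make another route cheaper.

To remove the dependence, minimize changes in metabolite turnover, where θ cancels. This is the first step of Minimization of Metabolites Balance (MiMBl). Split reversible reactions into nonnegative forward and backward fluxes. With stoichiometric matrix S, define each intracellular metabolite's turnover as tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ. Minimize Σₘ|tₘ(v) − tₘ(w)| between mutant fluxes v and wild-type reference w, subject to steady state, bounds and knockouts. Look for simultaneous forward and backward flux, which can fake turnover. Predictions can still depend on the reference, so repeat with equally plausible ones.

To check your model, multiply the coefficients of a few reactions on competing routes by different factors, such as 0.01, 0.1, 10 and 100. Divide their bounds and reference fluxes by the same factors. Rerun several knockouts with both objectives. Compare growth and flux ranges at the optimum, in the original units, so that ties do not mislead you. If only the flux-sum results shift, those predictions depend on notation. If neither shifts, they are robust to these rescalings. If the optimal turnover distance shifts, suspect a coding or numerical error.

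The mathematics applies to any network, although not every rescaling changes the answer. Rescaling can also reroute flux under total-flux minimization in iFF708 and under quadratic MOMA in a toy network. Check first how much it matters for genome-scale quadratic MOMA or for ordinary differences in notation.

Scale independence does not establish accuracy. In the yeast model iAZ900, MiMBl predicts known genetic interactions better than either MOMA form, while still missing over 90%. That advantage belongs to the whole method, which also weights changes differently and breaks ties with linear MOMA normalized by wild-type fluxes. Don't assume that it carries over to other organisms or measured mutant fluxes. The tie-breaker can itself depend on scaling where wild-type fluxes are zero.

Single-flux objectives, such as growth-maximizing flux balance analysis, need no scaling correction. If your objective sums over fluxes, run the rescaling check before trusting its predictions, and use turnover when you need answers independent of scaling.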